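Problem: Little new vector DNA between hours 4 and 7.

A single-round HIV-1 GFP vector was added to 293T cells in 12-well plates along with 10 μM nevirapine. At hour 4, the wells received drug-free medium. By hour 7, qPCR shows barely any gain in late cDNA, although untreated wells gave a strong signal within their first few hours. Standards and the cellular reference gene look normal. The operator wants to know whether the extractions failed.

Likely explanation: The readings may well be correct. Reverse transcription can stay suppressed for hours after this treatment ends, especially for late products. Expect a flat or shallow curve with no catch-up burst.

The cause is unsettled. Relative synthesis rate is roughly 1/(1 + C/K), where C is the remaining drug and K is about 0.1 μM, so just 1% carryover would halve it. Stalled particles also decay, although allowing for decay alone can still overestimate recovery.

Action: Measure the restart before assigning it a time.

1. Repeat with untreated, pulsed and continuously treated wells, changing all media alike. Only a rise beyond the continuous wells counts as recovery.
2. Assay early and late cDNA at removal, hourly afterward and the next day, to distinguish delay from lasting loss.
3. Scale everything to one untreated reference. Compare the slope after removal with the initial untreated slope.
4. Vary dose, washes and pulse length. Rescue by washing suggests carryover, while worsening with longer pulses suggests particle loss.

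Evidence beyond these conditions is thin, and gentler pulses may reverse faster.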